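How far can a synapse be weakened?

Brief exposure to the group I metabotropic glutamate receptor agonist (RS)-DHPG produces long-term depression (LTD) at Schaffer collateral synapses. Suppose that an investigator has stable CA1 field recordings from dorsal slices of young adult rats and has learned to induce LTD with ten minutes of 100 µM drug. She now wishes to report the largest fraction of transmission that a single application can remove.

She should raise the concentration to about 1 mM. Although 100 µM nearly saturates receptor assays, it yields only around half the attainable LTD, whose EC50 is approximately 120 µM in dorsal slices and 70 µM in ventral ones. Even 200 µM will fall short. Because these estimates are provisional, she should treat separate slices with 3 mM and accept a maximum only if the depression grows no further. Selectivity is uncertain at such concentrations, so fibre volleys must remain stable, and combined mGlu1 and mGlu5 antagonists must prevent the effect.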